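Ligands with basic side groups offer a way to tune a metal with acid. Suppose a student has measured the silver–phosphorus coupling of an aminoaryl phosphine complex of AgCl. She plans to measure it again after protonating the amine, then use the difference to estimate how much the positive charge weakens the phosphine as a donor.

The comparison requires a surviving Ag–P bond. Triflic acid seems least likely to disturb the metal, yet even in the cold it can expel AgCl and protonate phosphorus. The resulting P–H splitting, near 500 Hz, is easily mistaken for reduced silver coupling.

Hydrogen chloride preserves the bond, apparently by supplying silver with a second chloride. Record a reference in CD₂Cl₂ at −70 °C, add one equivalent of 4 M HCl in dioxane over dry ice, and return the tube cold. Observe phosphorus with proton decoupling. If no splitting appears, raise the temperature to −60 °C and then −50 °C, above which decomposition is likely. Measure the doublet and verify nitrogen protonation by ¹H–¹⁵N HSQC.

Expect the coupling to fall by roughly a quarter. That fall cannot be credited to donor strength alone, because the product is best described as an ammonium dichloroargentate, with a different coordination number at silver. This description depends on calculations for a single ligand, so compute couplings for your own complex and check its stability with repeat spectra.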